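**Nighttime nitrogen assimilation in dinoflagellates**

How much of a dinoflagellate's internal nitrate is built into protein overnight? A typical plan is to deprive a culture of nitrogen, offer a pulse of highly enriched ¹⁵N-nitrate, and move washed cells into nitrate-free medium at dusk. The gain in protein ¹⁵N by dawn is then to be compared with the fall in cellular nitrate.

This comparison understates assimilation whenever part of the store is unlabeled. A marine diatom prepared similarly can carry label in only about half its stored nitrate. For a dinoflagellate, regard the proportion as unknown until measured.

Assay three washed dusk samples for both ¹⁵N-nitrate and total nitrate, and call their ratio f. A well-mixed store that is not replenished supplies nitrogen with that same fraction. Divide the overnight gain in protein ¹⁵N by this culture's f, and compare that amount with the nitrate consumed.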